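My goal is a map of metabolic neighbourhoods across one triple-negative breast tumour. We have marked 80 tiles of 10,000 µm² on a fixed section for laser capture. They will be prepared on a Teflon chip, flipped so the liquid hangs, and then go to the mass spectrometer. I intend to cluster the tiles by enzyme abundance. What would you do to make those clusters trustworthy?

Protect detection depth before you think about algorithms. When many enzymes go undetected, tiles can group by their missing values, and imputation cannot restore the biology.

The key decision is to put each tile in 13 µL of 25 mM triethylammonium bicarbonate and nothing else until you add protease. You may be tempted by a tiny volume of concentrated buffer with dodecyl maltoside, as used for other small samples. Under Teflon, that detergent probably has few adsorption losses to prevent, and it makes the drop less secure. The more you include, the fewer proteins you should expect, so merely lowering the dose is not the best remedy.

This has not held uniformly across labs. Rehearse on a neighbouring section with five similar tiles in plain buffer and five with 0.02% detergent. Run separate searches and choose the recipe that quantifies more enzymes reproducibly.

Use that recipe for all 80 tiles, with reagent and empty-membrane controls. Cluster normalised log abundances of consistently detected enzymes, then make sure the neighbourhoods do not simply track protein counts or run order.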